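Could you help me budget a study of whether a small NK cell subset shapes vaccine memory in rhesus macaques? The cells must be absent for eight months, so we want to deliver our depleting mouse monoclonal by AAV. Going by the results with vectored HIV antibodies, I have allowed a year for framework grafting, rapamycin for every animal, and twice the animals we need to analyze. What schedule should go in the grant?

That budget could buy a year of needless engineering and a vaccine response distorted by rapamycin. HIV broadly neutralizing antibodies are unusually mutated, which correlates with anti-drug antibodies (ADA), so their failure rates can greatly overstate your risk. Unchanged mouse variable domains can sustain depletion for around nine months without immunosuppression.

Fund a pilot first. Fuse your variable domains to rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag. Put three miR-142 target sites in the 3′ untranslated region. Choose AAV9-seronegative animals whose target allotypes all bind, and give 3 × 10^12 genome copies/kg of AAV9 across six intramuscular sites, without rapamycin.

Follow serum antibody, ADA, and target counts, staining for the tag to reveal coated survivors. Reserve grafting money for the case where ADA rises, antibody collapses, and cells return.

The evidence is limited to one antibody, and concurrent SIV infection may have helped it last. Run your pilot for the full eight months in uninfected animals, then size the vaccine study.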